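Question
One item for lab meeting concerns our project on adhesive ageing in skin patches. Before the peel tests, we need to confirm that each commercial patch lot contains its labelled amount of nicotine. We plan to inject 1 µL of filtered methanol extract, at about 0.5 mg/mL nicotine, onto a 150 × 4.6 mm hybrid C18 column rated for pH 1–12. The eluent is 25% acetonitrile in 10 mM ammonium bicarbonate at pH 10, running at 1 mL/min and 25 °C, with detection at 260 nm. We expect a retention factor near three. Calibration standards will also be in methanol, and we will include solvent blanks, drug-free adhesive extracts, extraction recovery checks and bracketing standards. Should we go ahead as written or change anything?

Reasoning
My first hesitation is the methanol, because it is a stronger eluent than 25% acetonitrile and could smear the peak as it enters. But this column holds roughly 1.5 mL of liquid, and I am injecting 1 µL. That plug should be diluted almost immediately, and the standards share the solvent, so I can drop that worry.

What does pH 10 do besides provide retention? I know nicotine's higher pKa is about 8, so it will be around 99% neutral, which limits tailing and makes retention insensitive to small pH shifts. Alkali attacks ordinary silica, but this hybrid packing is within its rating and only at 25 °C. The ammonium and carbonate equilibria both buffer here, and 10 mM will stay dissolved. Free-base nicotine is volatile, yet the plan has no drying step in which I would lose it.

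Could I overload something? The injection contains 0.5 µg, or about 3 nmol, which is small for this column. A retention factor of three puts the peak near six minutes. With a peak volume of a few tenths of a millilitre and a molar absorptivity that I recall as roughly 3,000, I expect some tens of milliabsorbance units. That is comfortably measurable and linear, and the eluent barely absorbs at 260 nm.

Methanol will also extract things other than nicotine from the adhesive, and might leave some drug behind, while the filter could retain a little. The drug-free extracts address interference, and the recovery checks address losses. Dissolved polymer could precipitate on meeting the aqueous eluent, but each injection delivers very little, and the bracketing standards would reveal any resulting drift. Carryover or late peaks should appear in the blanks.

Extraction destroys the patch, of course, but I am verifying lots, so the peel tests will use other patches. I also need only content against the label, which does not call for a full profile of degradation products.

None of my objections survives the numbers or the existing controls. I am confident in the method and will run it as written.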